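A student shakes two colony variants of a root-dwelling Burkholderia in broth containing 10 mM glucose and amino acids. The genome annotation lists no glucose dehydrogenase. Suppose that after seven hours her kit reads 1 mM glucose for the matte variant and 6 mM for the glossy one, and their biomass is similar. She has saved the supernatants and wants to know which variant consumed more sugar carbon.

1. What would naming the matte variant get wrong?

It would count vanished glucose as consumed, although much may remain outside as gluconate for later use.

2. Does the annotation exclude that?

No. Depending on the variant, about a third to nearly all of the glucose can still accumulate as gluconate. Evidence for that range is limited, so she must assay her own supernatants.

3. What if gluconate is 8 mM for matte and 2 mM for glossy, with no 2-ketogluconate?

Carbon consumed is 6 × (10 − glucose − gluconate), giving 6 and 12 mmol/L respectively. The ranking reverses.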